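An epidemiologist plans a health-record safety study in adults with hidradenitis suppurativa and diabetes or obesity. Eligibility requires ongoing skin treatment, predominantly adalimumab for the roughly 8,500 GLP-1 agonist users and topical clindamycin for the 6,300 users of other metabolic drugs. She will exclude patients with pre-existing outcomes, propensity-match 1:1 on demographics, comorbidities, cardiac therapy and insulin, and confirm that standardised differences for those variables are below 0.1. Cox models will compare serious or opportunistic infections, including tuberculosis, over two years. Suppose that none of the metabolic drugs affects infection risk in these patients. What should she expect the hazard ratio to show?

She should expect a hazard ratio above 1, falsely suggesting that GLP-1 agonists cause infections.

Adalimumab blocks TNF, which helps contain bacteria and maintain granulomas, so it raises the risk of serious and opportunistic infections, including tuberculosis. Topical clindamycin causes no comparable immunosuppression. Adalimumab also marks more severe hidradenitis, which itself brings more infections. Any cardiovascular effect of adalimumab matters little for this endpoint, but its immune effect bears directly on it and is concentrated in the GLP-1 arm. Screening for latent tuberculosis would reduce only part of that excess.

Matching will not fix this, because neither skin treatment nor skin disease severity is in the propensity model. Standardised differences below 0.1 demonstrate balance only for the variables checked. The size of the spurious increase, and whether it reaches significance, will depend on the treatment imbalance and the number of events.

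She should match or stratify on baseline skin treatment, comparing adalimumab users with adalimumab users, and account for severity and other immunosuppressants. The ratio should then move towards 1.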